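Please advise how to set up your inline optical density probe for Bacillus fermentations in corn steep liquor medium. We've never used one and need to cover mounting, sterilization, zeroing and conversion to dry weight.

I don't know which model you have, so take temperature limits and fittings from its manual. For corn steep liquor, I'd use a near-infrared probe, which largely ignores color, zero it in the sterile medium and calibrate against your own dry weights. A path of about 5 mm or less suits dense transmission measurements, while backscatter is better at very high densities.

Mount it in a side port, or through the headplate on a bench vessel, submerged at the lowest working volume and away from the sparger and impeller. Orient the gap so that broth sweeps through and bubbles escape. Backscatter probes also need clearance from walls and baffles.

Before sterilizing, clean the windows, inspect the O-ring and record a water reading as a reference for future fouling. Confirm that the probe is rated for autoclaving or steam in place, cap the connector if autoclaving, and keep the lamp off while hot. The usual cycle is 121 °C for 30 minutes, often longer for this medium because it carries spores.

Zero just before inoculation, once temperature, pH, agitation, airflow and antifoam are at running conditions and the signal has been steady for 15 minutes. Apply a 30 to 60 second median filter. Bubbles will be your main error, so step through your expected stirring and airflow range beforehand and record the offsets.

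For conversion, take 8 to 10 samples across a run, noting the probe reading each time. Spin duplicate 10 mL portions, wash twice and dry at 105 °C to constant weight, subtracting the solids in uninoculated medium. Fit dry weight against signal, using a curve if it flattens, and verify on a second run.

Expect the calibration to weaken once sporulation or lysis begins, and recheck it with each liquor lot. If background solids swamp the signal, clarify the liquor first or follow growth by off-gas CO2. Log antifoam additions too, since they cause steps that can look like growth.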